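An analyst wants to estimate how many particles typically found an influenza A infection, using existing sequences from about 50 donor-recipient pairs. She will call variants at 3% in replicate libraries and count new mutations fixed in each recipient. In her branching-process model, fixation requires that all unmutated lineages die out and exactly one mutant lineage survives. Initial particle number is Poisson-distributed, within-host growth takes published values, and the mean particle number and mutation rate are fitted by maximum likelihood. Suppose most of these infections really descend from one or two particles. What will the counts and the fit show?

The Poisson assumption stands out, because real doses vary with shedding, contact and route more than it allows. That would matter if many infections had numerous founders, but here most have one or two. An occasional large inoculum simply adds another pair with no fixed mutations, nudging the estimate without changing the typical picture.

Most recipients will show zero fixed mutations, since an unmutated lineage usually survives even from one founder. A minority will show one, and a few will show two or more. Those events require very few founders, so the fit should return roughly one to two particles per successful infection, with a less precise mutation rate, correctly identifying a tight bottleneck.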